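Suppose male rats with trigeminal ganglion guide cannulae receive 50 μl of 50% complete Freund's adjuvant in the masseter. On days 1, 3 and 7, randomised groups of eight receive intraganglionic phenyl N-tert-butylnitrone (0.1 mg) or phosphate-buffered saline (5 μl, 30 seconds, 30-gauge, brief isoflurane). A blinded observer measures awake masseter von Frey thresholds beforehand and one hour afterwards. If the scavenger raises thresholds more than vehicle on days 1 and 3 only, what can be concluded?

The delivery procedure has effects of its own. Five microlitres in 30 seconds is appreciable for a rat trigeminal ganglion, and the needle, fluid pressure and repeated entry could irritate or injure neurons. Isoflurane also suppresses withdrawal. However, brief anaesthesia wears off within minutes, well before testing at one hour, and vehicle animals receive the same cannula, volume and anaesthetic. To create the difference, these steps would have to act selectively in the drug group. Cumulative damage could blur the last session, but substantial damage should show in the pre-infusion thresholds or the vehicle response.

The drug solution is the one unmatched element. A dose of 0.1 mg in 5 μl is 20 mg/ml, or about 110 mM, before dilution in tissue. It adds some osmotic load, although this small, membrane-permeant molecule should equilibrate and disperse quickly. At high local concentrations it could also affect ion channels or inflammatory signalling independently of radical trapping. Sedation is unlikely, since roughly 0.3 to 0.4 mg/kg is far below the usual systemic doses of tens of mg/kg or more. A simple conduction block should also raise thresholds on day 7, so its absence argues against numbing, although subtler off-target actions remain possible.

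The adjuvant response also changes with time. If hypersensitivity has largely resolved by day 7, little remains for the drug to reverse. The pre-infusion thresholds will show whether this applies.

The result would support the conclusion that phenyl N-tert-butylnitrone delivered to the ganglion acutely reduces mechanical hypersensitivity during early masseter inflammation in male rats, beyond any effect of infusion or anaesthesia. This is consistent with a contribution from reactive oxygen species in or near the ganglion on days 1 and 3, although one compound does not prove that mechanism. Day 7 shows no detectable benefit at this dose. It suggests a declining contribution only if the rats are still hypersensitive then and the drug effect is demonstrably smaller than on the earlier days.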